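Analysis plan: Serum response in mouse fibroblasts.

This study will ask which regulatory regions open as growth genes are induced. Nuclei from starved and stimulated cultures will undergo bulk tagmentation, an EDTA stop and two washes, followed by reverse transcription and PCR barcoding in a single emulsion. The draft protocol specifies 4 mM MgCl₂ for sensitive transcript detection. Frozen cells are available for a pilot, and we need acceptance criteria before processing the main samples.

Magnesium affects the two readouts in opposite directions: going from 2 to 4 mM raises RNA recovery and depresses the ATAC fraction of reads in peaks (FRiP). Transposase and adapters that outlast the washes are the presumed cause. Acceptance based on RNA alone would therefore admit degraded accessibility data.

The production master mix will deliver 4 mM MgCl₂, 1 µM non-amplifiable duplex decoy to sequester Tn5, and 0.5 µM 3′-blocked adapter complement to prevent stray priming. Reverse transcription will run for 90 minutes at 42°C, with gaps filled before any denaturation.

The pilot will distribute one preparation across 2 mM and four 4 mM arms containing neither additive, decoy, blocker or both. We will calculate FRiP and RNA UMIs per nucleus at equal depth, using a common peak set. Acceptance requires FRiP near the 2 mM arm, UMIs comparable to unsupplemented 4 mM and normal barcoding. We will not assume synergy.

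Cross-modality reads will be identified by the constant sequence following the barcode, reported and discarded. Their rarity will not substitute for acceptable FRiP.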